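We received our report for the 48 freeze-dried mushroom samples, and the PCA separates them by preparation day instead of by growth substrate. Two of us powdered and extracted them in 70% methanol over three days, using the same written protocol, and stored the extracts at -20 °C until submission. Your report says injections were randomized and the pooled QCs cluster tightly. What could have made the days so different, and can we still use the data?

The differences most likely arose during preparation, since tight QCs and randomized injections argue against the instrument. The data are probably usable if each substrate was spread across the days. We can include day in the model, or apply a batch correction, and then test for substrate. If each substrate had its own day, no correction can separate the two.

I would check these causes in order:

1. Handling differed in grinding fineness, extraction time, temperature or solvent mixing. Look for overall intensity shifts or grouping by operator. Normalization may help, and one person per step with one solvent batch prevents it.
2. The material absorbed moisture while waiting, which alters weights and revives enzymes. Look for progressive changes from day one to three. Let containers reach room temperature before opening, and store powders with desiccant.
3. A solvent bottle, tube lot or grinder residue added contaminants. These appear mainly on one day and in that day's blanks, and can be filtered out.

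Send us each sample's day, operator and substrate, plus any blanks, and we can check which features drive the separation.

If day and substrate coincide, re-extract leftover powder in one randomized session with blanks. Try a few samples from each day first, because differences that persist may be in the powder itself and call for freshly ground material.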